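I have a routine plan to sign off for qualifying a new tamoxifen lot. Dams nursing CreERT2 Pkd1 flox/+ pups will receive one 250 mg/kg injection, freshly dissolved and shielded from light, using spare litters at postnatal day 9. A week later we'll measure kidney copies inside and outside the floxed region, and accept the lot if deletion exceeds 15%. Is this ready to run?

I needn't worry about the solution degrading in storage, since it will be fresh and kept dark.

The pass mark is another matter. It treats efficiency as a property of the drug alone, although it also depends on the test animal. A threshold suitable at one developmental stage can be unreachable at another.

For kidney Pkd1, 15% is plausible with dosing on day 1 or 2. Measured deletion then falls much faster than the pups' growth would suggest, to roughly 1% by day 9. Neither the reason nor the exact late value is established, but we would very likely throw away a good lot.

I'm sending the plan back. We should test on day 2, alongside a trusted lot and uninduced controls, across several litters. Any other injection day needs its own benchmark measured at Pkd1. Because excised DNA may stay behind as circles and be counted as intact, I'll require a calibrated recombined-junction assay at whichever ages we use. If day 9 is unavoidable, that assay must handle 1% or less, with wells merged to give at least 100 positives.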